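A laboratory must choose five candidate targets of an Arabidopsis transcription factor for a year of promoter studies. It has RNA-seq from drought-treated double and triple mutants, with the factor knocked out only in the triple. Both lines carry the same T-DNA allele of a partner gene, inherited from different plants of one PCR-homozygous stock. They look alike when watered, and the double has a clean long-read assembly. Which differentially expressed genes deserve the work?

1. Why not pick the largest changes?

The triple could carry a duplication beside the shared insertion, making extra gene copies resemble regulation. Neither PCR, normal watered growth nor the double's assembly excludes this.

2. What comes before ranking?

Assemble long reads from each line and plot depth across several hundred kilobases on both sides. About 1.5 or 2 times the genome median indicates a heterozygous or homozygous duplication.

3. What if the lines differ?

Rebuild both with an independent partner allele, and choose targets whose changes persist.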